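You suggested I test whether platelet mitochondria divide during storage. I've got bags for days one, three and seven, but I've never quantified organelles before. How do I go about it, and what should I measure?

Count mitochondria per platelet and measure their individual and total volume. Division predicts more, smaller mitochondria with roughly unchanged total volume.

Ideally, sample the same three to five bags on each day, since separate bags confound age with donor. Fix in suspension with 2 to 4% formaldehyde for 15 minutes, then spin onto polylysine coverslips, which avoids activation and spreading on glass. Permeabilise with 0.1% Triton, block, and stain for TOM20, with CD41 for the outline. Avoid relying on MitoTracker, because membrane potential can fall during storage.

Expect only a handful of mitochondria per platelet, each near the confocal resolution limit. Use Airyscan or structured illumination if available, taking stacks at about 0.15 µm steps with identical settings. Analyse around 200 platelets per sample from random, coded fields using Fiji's 3D Objects Counter, and check 30 by eye first. Treat each donor as one replicate. Don't judge division by shape scores such as form factor, since these mitochondria start as dots and budding could raise the score, mimicking fusion.

Record platelet size, bag platelet count and CD62P too, because selective platelet loss and mitochondrial release on activation can shift your counts. If numbers rise, confirm by electron microscopy or live imaging, since clustered mitochondria moving apart can mimic division.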